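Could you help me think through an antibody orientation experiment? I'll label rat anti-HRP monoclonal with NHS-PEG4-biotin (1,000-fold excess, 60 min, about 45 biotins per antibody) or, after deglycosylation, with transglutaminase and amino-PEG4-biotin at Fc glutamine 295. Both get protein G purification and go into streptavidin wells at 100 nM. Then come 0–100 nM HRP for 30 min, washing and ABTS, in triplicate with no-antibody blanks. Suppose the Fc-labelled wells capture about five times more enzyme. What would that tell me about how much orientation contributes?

NHS esters react with accessible lysines and N-terminal amines throughout an antibody, including those in or beside the binding sites. An IgG has roughly 80–90 lysines, so 45 biotins means modifying about half of them and removing their positive charges. That could well weaken or destroy HRP binding. Transglutaminase adds at most about two biotins, far from those sites. Protein G won't remove the damaged molecules, because it selects mainly for an intact Fc.

A fivefold difference would therefore show that the Fc-labelled preparation makes a better capture surface, but it wouldn't tell you how much orientation contributes. If heavy labelling left only a fifth of the sites active, you could get the whole effect with no orientation advantage.

Compare both conjugates with unmodified antibody for affinity and active fraction in solution, and add a lightly labelled version carrying about two to four biotins. Measure the antibody bound per well too, since equal input needn't give equal loading. Any advantage remaining per active, immobilised antibody could then reasonably be credited to orientation.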